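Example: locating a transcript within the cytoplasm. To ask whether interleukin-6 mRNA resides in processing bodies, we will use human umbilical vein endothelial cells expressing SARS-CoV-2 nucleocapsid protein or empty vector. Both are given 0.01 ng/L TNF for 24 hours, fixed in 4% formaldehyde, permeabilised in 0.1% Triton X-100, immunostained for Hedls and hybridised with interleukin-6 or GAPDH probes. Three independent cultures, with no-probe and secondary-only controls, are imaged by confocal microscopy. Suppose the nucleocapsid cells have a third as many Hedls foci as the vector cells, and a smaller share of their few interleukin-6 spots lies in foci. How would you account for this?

Processing bodies are cytoplasmic condensates of translationally repressed mRNAs and decay factors. Hedls is one of their scaffold proteins, so its foci mark the bodies, while hybridisation spots mark the transcripts. Interleukin-6 mRNA carries AU-rich elements that favour its repression, turnover and recruitment to these bodies, whereas GAPDH mRNA should remain largely outside them.

Inflammatory signalling can alter processing bodies, which raises the question of whether TNF contributed. The dose, however, is 0.01 ng/L, or 10 fg/mL, roughly a hundred thousand times below the nanogram-per-millilitre doses usually used to activate endothelium. Both groups also receive it, so TNF is not a credible explanation for a threefold difference. The scarcity of interleukin-6 spots fits essentially unstimulated cells.

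The straightforward account is that nucleocapsid protein disassembles processing bodies or hinders their formation. As an abundant RNA-binding protein that forms condensates itself, it could compete for the RNAs or proteins that hold them together, although these images do not establish the mechanism. With only a third as many bodies available, less of the interleukin-6 mRNA is housed in them and a greater share lies in the surrounding cytoplasm. GAPDH provides the reference for incidental overlap in each group.

Nucleocapsid expression thus reduces visible processing bodies and shifts interleukin-6 mRNA out of that compartment, potentially leaving it more available for translation.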